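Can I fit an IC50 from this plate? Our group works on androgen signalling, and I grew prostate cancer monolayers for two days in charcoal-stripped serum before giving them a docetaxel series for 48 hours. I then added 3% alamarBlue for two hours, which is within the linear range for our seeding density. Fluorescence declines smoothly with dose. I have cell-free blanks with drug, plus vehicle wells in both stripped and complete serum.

A rushed fit against the complete-serum wells would credit the drug with the drop caused by serum stripping. Use the stripped-serum vehicle as 100%, and the ordinary analysis is appropriate.

There is a similar setup in which alamarBlue misleads. In androgen-deprived monolayers, abiraterone acetate or enzalutamide can increase dye reduction per cell, lifting fluorescence even though DNA and ATP do not rise. Your cells received docetaxel. With that drug, fluorescence and DNA fall together, so the dye remains a useful proxy for cell number and your descending curve needs no special correction.

1. Check that the drug-containing blanks resemble one another across the series, and subtract the appropriate blank from each well. Leftover background would make the response look shallower.
2. Average the corrected stripped-serum vehicle wells. Keep the complete-serum value separately to show what deprivation did.
3. For each treated well, calculate percent of control = 100 × corrected fluorescence / mean corrected vehicle fluorescence.
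4. Plot those percentages against log concentration and fit a four-parameter logistic curve.
5. Make sure your doses define both plateaus. If the bottom sits well above zero, the fitted midpoint differs from the concentration giving 50% of control, so state which you are quoting.
6. Look at the wells or any images you took for uneven seeding or accidental cell loss.
7. Repeat on independent days and report the IC50 with its uncertainty, along with the serum condition and exposure time.

Describe the outcome as a decrease in viable cell signal. Both slower division and cell death can produce that, so a claim about killing needs its own assay. A one-time comparison with DNA or counts is normal validation for any new drug and culture format, but nothing here gives you a reason to hold up the fit.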